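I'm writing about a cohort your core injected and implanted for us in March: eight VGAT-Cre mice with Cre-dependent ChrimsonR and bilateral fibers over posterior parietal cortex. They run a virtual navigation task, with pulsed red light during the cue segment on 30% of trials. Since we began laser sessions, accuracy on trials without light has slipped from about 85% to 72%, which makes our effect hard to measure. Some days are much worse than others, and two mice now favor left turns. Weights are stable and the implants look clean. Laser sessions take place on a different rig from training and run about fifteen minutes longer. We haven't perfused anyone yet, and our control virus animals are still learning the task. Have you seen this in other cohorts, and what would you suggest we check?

I can't speak for other cohorts, but I'd suspect the rig change and longer sessions first. I'd check in this order:

1. Plot no-light accuracy against time in existing sessions. A late decline suggests satiety or fatigue, so return to the training length.
2. Run three tethered, laser-off sessions on the laser rig. If accuracy stays poor, compare with the training rig and check ball airflow, tracking, screen alignment, reward volume, and cable pull, especially given the left bias.
3. See whether errors cluster after light trials. If so, stimulate on 15% of trials, never consecutively, with lower, matched power in both fibers and a masking light.

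Retrain to 80% before resuming. Hold off on perfusing unless a mouse stays impaired on the training rig, then look for damage beneath the fibers.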